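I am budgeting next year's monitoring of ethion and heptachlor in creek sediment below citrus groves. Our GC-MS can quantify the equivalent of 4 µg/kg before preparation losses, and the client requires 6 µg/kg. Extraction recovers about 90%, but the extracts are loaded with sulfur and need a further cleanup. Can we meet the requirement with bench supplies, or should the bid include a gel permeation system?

Most people would read the copper warning in EPA 3660B, assume that half or more will be lost, and buy the system. That borrows a result for fine powder. For coarse granules, plan provisionally on about 85% recovery.

Your effective limit is the loss-free limit divided by both recoveries: 4 / (0.90 × 0.85), or about 5.2 µg/kg. That passes, whereas assuming half is lost gives nearly 9. You need cleanup recovery of about 75% or better.

Before bidding, try the following.

1. Treat high-purity 10–40 mesh copper with concentrated hydrochloric acid.
2. Wash it three times with ultrapure water, three with methanol and three with dichloromethane.
3. Spoon it into the extract, half a teaspoon at a time, until new additions keep their color. Refrigerate overnight, adding more if they darken.
4. Add internal standard afterward, and verify sulfur removal at m/z 64 and 256.

My estimate rests on limited evidence in clean solvent and may not hold at trace levels. Run a blank and triplicate creek extracts spiked near your limit, calculating recovery as 100 × (found − native) / added. If both pesticides reliably clear 75%, omit the purchase.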